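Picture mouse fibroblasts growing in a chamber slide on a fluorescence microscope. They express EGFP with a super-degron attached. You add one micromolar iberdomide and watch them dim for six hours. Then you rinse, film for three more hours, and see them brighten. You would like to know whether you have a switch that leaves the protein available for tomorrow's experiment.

Call that lasting recovery, and you've mistaken a temporary rise for the ending. After 0.1 to 1 micromolar, expect dimming again by hour six, even if you rinse once more. Your starting dose decides this. So use ten nanomolar, which clears the reporter almost as fast with normal mouse cereblon. Wash, then image at three, six and twenty-four hours beside a washed vehicle chamber. You're looking for about seventy percent of baseline by hour three, still there tomorrow. If it slips back, go lower with the drug.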